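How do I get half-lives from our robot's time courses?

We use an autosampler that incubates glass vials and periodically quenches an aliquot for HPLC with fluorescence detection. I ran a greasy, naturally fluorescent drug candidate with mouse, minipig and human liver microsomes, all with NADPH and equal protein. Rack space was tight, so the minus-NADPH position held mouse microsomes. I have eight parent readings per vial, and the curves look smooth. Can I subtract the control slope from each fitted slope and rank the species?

A ranking made that way could label a species a fast metabolizer when its microsomes merely give poorer recovery. Hydrophobic compounds can disappear without being metabolized, and that loss can differ by tens of percentage points among preparations, even in glass with protein matched. It can also produce a smooth curve. Your entire corrected minipig or human slope might be background.

Only the mouse series has a usable control. For the others, report percent parent recovered and say that the fraction metabolized is undetermined. Don't circulate tentative metabolic half-lives.

Reprogram the run like this:

1. Pair plus-NADPH and minus-NADPH vials for every species, with replicates and a microsome-free blank. If space is short, run one species per rack so that the pairs stay together. This is the essential change.
2. Take a zero reading and several early ones. Compare measured parent with what you dispensed, and report both concentrations.
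3. Minimize plastic in the sampling path and keep extraction identical. An equal volume of acetonitrile may still leave substantial loss.
4. For each species and time, compute percent NADPH-dependent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Anything inside replicate scatter is unresolved.
5. When background or noise is comparable to depletion, measure metabolites with authentic standards, first checking your stock for them. Percent conversion equals 100 × summed background-corrected moles of metabolites / starting moles of parent. Treat it as a minimum, because products may adsorb or escape detection.
6. Compare rates only over times when product increases linearly. See whether products roughly cover the depletion, and list any large gap as unexplained loss.

Unequal background has not been mapped across many compounds, and its cause is unsettled, so your paired vials are the test. Where depletion clearly exceeds a reproducible matched control, fitting parent curves is fine.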